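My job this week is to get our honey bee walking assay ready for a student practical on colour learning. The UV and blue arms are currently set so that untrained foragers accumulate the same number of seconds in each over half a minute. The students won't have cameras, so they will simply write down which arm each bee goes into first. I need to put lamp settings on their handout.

Changing the score means I must recalibrate. Bees linger in UV, so equal seconds probably came from dimming it until it lost the first choice. Students might see only one bee in three pick it before any training. I'll run several ratios under classroom timing, fit the proportion choosing UV first against log ratio, and verify the 0.5 point on fresh bees. I can't assume that balances time too, so I'll film my runs and plot occupancy each second. The class will compare trained bees with equally exposed controls.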